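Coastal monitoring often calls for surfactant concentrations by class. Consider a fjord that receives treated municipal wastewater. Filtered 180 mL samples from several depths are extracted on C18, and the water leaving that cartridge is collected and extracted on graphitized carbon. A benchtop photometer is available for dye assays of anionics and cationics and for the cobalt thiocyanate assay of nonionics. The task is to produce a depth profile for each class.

Elute the two cartridges into separate vials, and keep them separate through every assay. Anionics are recovered chiefly on C18, cationics chiefly on carbon, and nonionics on both. A combined eluate appears to offer greater sensitivity, but its anionics can obscure most or all of the cationic signal. Cationics also raise the apparent nonionic content.

Each cartridge requires 8 mL of acetonitrile. After drying under nitrogen, reconstitute each extract in a known volume V of ultrapure water, approximately 4 mL. Because the classes overlap between cartridges, determine all three in both extracts.

Each concentration is C = D × (A − A_blank)/m, with A the absorbance, A_blank that of the cartridge's procedural blank, m the calibration slope and D any additional dilution relative to the standards. The seawater concentration of a class is then (C₁V₁ + C₂V₂)/V_sample.

Low recovery of a cationic spike in a replicate extract suggests residual masking. Nonionic values are doubtful where cationics are similarly abundant. Extraction recoveries are not well established, so each laboratory should measure its own with mixed standards in salt water.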